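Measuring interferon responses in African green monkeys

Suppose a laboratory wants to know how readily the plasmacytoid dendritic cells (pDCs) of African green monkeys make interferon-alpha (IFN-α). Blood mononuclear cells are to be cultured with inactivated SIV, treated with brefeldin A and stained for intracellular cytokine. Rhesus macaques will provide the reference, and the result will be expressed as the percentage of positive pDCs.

Letting the response build before blocking secretion seems sensible, but brefeldin A cannot recover cytokine that has left the cell. In sooty mangabey and rhesus mononuclear cells, inactivated SIVmac239 raises IFN-α mRNA several hundredfold within two hours. The mangabey response then fades sooner. That pattern cannot be assumed for green monkeys, so their timing must be measured.

Informal experience suggests that a late block lowers pDC staining in both mangabeys and macaques, and that holding blood for a few hours markedly weakens mangabey responses. Avoiding both costs little. Begin by stimulating promptly, with equal handling times for each species. Add brefeldin A at 10 µg/ml after about two hours, and stain at 18 hours beside unstimulated cells.

Next, run an mRNA time course, remembering that induction does not prove protein production. Divide blood from several animals per species between immediate processing and a four-hour hold, and block each portion at two, four or eight hours. Adopt the schedule that improves staining without increasing background. Describe green monkeys as deficient only if their fresh cells remain consistently weak at the best block time.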